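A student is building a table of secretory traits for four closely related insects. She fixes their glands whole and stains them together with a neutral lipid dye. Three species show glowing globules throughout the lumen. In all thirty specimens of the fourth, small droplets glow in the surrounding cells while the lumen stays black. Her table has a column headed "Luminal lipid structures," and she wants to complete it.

**1. What should she enter for the fourth species, and why?**

She should enter unknown. Its fixed wall may block dye even though its relatives stain well. Thirty specimens would all share that property, and glowing cellular droplets do not show that dye passed beyond the cells.

**2. Which experiment would tell her most?**

She should pierce more fixed glands and restain them, letting dye touch the secretion directly. She must check by transmitted light that material remains and image near the opening. A positive species, pierced alongside, shows whether globules withstand the handling. Luminal signal that appears only after piercing points to restricted access, and stained globules mean the trait is present.

**3. When could she enter absent?**

The exposed secretion must stay negative with both the original dye and a chemically different one, such as LysoTracker Deep Red (1:100, one hour), which is not lipid-specific. Differential interference contrast must also show nothing resembling the relatives' globules. Conflicting evidence leaves the entry unknown, and even agreement cannot exclude polar or finely dispersed lipid.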